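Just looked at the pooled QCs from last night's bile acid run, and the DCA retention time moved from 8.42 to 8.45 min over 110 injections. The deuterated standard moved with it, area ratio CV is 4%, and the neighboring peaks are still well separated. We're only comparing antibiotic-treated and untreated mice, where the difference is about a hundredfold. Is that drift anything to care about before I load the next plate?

No, go ahead and load the next plate. A shift of 0.03 min over 110 injections is about 0.4%, which is normal for an LC run. The deuterated standard tracked it, the neighboring peaks remain resolved, and a 4% CV is negligible against a hundredfold difference.

Keep the method and pooled QC schedule as they are. It would only deserve another look if DCA approached the edge of its acquisition window, began merging with CDCA, or the QC CV climbed toward 15%.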